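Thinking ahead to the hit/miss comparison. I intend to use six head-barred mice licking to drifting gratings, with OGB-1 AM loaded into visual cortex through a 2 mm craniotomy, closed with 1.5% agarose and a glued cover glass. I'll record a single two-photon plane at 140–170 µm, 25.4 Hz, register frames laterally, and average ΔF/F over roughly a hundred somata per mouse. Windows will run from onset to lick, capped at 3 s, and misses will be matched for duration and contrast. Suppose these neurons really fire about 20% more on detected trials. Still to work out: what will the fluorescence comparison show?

Let's start with the size of the signal. OGB-1 is roughly linear at low spike counts, so if the population response is a few percent ΔF/F, 20% more firing adds roughly half a percentage point. Matching duration and contrast gives both trial types the same drive and time to accumulate calcium.

What else differs? Hits end in a lick, and lateral registration cannot correct axial movement. A shared brightness change of half a percent would matter, and averaging cells would not remove it. But we stop at the lick, excluding most jaw movement, and agarose and glass restrain the brain. Bulk loading also labels the surrounding neuropil, so a small focal shift changes somatic brightness only modestly. Preparatory movement could touch the last few frames, but is unlikely to dominate the window.

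We might also have different arousal on hits, altering baseline activity and neuropil signal. That can change the ratio, but reversal would require a substantial opposing difference that we have no particular reason to expect.

We should therefore see modestly higher mean ΔF/F on hits, probably by a fraction of a percentage point, though not necessarily by exactly 20%. We can check that it survives neuropil correction and dropping the last 200 ms before the lick.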